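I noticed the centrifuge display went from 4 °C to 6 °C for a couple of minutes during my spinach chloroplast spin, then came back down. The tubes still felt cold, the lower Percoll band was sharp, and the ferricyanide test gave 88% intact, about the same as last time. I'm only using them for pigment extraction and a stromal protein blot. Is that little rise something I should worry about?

No, a couple of minutes at 6 °C won't have harmed them. Small swings are normal as the rotor speeds up and the compressor cycles, and the liquid in your tubes changes temperature more slowly than the chamber does. A sharp lower band and 88% intactness mean you have a good prep that has kept its stroma.

Carry on with the pigment extraction and blot as planned. Keep the pigment extracts cold and in dim light, and if the blot is for another day, do any washes before freezing your aliquots, since thawing breaks the envelopes and releases the stromal proteins.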